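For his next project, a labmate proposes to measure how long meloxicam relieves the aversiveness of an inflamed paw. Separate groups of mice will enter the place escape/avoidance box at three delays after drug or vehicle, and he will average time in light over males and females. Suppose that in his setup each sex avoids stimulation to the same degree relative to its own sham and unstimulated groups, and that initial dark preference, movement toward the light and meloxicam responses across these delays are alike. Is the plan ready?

Yes, the averaging is sound. The thing to look for in a mixed-sex avoidance study is a sex whose vehicle animals show no measurable move toward the light. That can happen in female C57BL/6J mice after spared nerve injury with a mild filament, even as males move steadily out of the dark. Combining such groups risks making an effective analgesic look feeble.

Here, avoidance holds in each sex against its own controls. That matters, since avoidance demonstrated only in a combined group could be carried by one sex. His males and females also begin alike, move alike and respond alike to meloxicam, which completes the conditions for pooling. Splitting the main analysis would cost precision for no benefit.

He should balance the sexes within every treatment and delay, score the sessions blind, and model time in light using treatment, delay and their interaction, with a term for sex. I would approve the plan and have him report the combined meloxicam-versus-vehicle difference and its confidence interval at each delay.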